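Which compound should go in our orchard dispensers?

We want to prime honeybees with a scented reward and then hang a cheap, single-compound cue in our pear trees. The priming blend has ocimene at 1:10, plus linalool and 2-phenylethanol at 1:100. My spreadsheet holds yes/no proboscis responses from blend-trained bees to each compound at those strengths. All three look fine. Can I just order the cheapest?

Hold the order, because those scores cannot tell you whether the cheapest compound was learnt well. Concentrated odours can elicit extension despite a weak memory, and you could end up buying the cue the bees learnt least.

Train at least 30 fresh bees and test every candidate at 1:1000, a tenth of your lowest priming concentration, before moving up to 1:100 and 1:10. Simply putting everything at 1:100 can leave the ceiling in place. Shuffle compound order within levels, leave tests unrewarded, and insert briefly rewarded blend trials between them. Separate bees should show that each compound is learnable and distinguishable at 1:1000.

Shortlist whichever compound stays closest to the blend's response rate when dilute. Ocimene is the likely candidate because it dominates your recipe. Use Cochran's Q followed by nine McNemar comparisons with the blend at 0.0056, but inspect the proportions too, as nonsignificance does not prove equality.

Support for this exact dilution is narrow, so try it on your equipment first. Retest if the recipe changes, and check orchard attraction separately.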